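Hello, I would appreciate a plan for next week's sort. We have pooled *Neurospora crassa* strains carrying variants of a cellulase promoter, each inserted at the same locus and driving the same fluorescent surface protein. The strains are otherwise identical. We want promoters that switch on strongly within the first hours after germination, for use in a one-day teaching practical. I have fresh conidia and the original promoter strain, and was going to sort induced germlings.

Go ahead with germlings. Days of induction followed by protoplasting are worth trying when a library changes glycosylation, degradation or metabolism, whose benefits probably emerge only with heavy secretion. You vary only the promoter and want early expression, so young cells display exactly your trait. Induce the pool and original strain together for the time your practical allows, filter out clumps, and gate on similarly sized germlings. Collect the brightest individually, grow them up, and remeasure their fluorescence beside the original strain at that same early time.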